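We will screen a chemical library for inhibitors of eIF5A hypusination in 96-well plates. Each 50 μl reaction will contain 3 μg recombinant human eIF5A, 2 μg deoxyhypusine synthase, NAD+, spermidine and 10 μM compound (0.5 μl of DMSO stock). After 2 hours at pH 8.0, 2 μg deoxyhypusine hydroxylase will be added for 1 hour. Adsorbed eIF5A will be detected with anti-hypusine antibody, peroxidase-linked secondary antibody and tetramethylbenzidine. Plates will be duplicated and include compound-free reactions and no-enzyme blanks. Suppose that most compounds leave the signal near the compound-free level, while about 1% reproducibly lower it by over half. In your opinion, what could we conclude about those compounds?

The DMSO deserves a quick look, since solvent can affect enzymes. Here it is only 1%, which is usually tolerated, and every compound well receives the same amount. A solvent effect would shift the whole library, whereas most of your wells match the compound-free reactions. It cannot explain a reproducible 1% subset.

Individual compounds could instead lower the signal by disturbing detection or adsorption. Washing removes free compound before the peroxidase step, so direct interference there should be rare. At 10 μM, few small molecules would compete well enough with roughly 140 μg/ml of protein to halve its adsorption, although an occasional aggregator might. Adding each hit to an already completed reaction before adsorption would reveal these exceptions.

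You can reasonably call these compounds candidate inhibitors of eIF5A hypusination in vitro, and a 1% hit rate is plausible. The screen does not tell you which enzyme they affect, because they are present during both steps, or whether they act selectively, since iron chelators and reactive compounds could also score. Confirm them with fresh material and dose-response curves, then test each enzyme separately, ideally measuring deoxyhypusine and hypusine by mass spectrometry.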